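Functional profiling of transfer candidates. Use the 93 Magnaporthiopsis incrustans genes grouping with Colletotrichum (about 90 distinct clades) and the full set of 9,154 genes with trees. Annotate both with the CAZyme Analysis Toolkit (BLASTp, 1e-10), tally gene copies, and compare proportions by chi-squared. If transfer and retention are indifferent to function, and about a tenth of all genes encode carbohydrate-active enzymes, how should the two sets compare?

Let's put the expectation on the board first. If function makes no difference, a tenth of 93 gives us about nine carbohydrate-active enzymes, against roughly 915 among the 9,154 genes. The sampling standard deviation is about three genes, so we would need around 16, or 17%, before chi-squared indicated enrichment.

Could counting copies get us there? One transferred enzyme gene that later expanded into ten copies would count as ten independent events. But we have 93 genes in about 90 clades, which leaves only about three extra copies. Even if all three encoded these enzymes, we would move from about nine to twelve, still within ordinary scatter. That could tip a borderline result, but it cannot create a strong enrichment, and the background is counted by copies too.

Now we ask what else differs between the sets. Both come from the same proteome, both had enough homologs to yield trees, and both receive the same annotation cutoff, so generous BLAST calls should affect them similarly. The candidates sit inside the background, but make up only 1% of it. One thing that need not cancel is that families prone to duplication and loss, including many of these enzymes, can mimic transfer more often. To reach our threshold that way, we would need roughly a third of the candidates to be false, with three times the usual enzyme frequency among them. Nothing given suggests a bias that large, although it would be sensible to inspect the relevant trees if an excess appeared.

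So we expect both sets to come out near 10%, with about nine of the 93 candidates annotated, plausibly four to fifteen, and no significant difference. The expected count is adequate for chi-squared, and tallying copies is fine here. A result such as 25 or 30 would be a real departure that duplication after transfer could not explain.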